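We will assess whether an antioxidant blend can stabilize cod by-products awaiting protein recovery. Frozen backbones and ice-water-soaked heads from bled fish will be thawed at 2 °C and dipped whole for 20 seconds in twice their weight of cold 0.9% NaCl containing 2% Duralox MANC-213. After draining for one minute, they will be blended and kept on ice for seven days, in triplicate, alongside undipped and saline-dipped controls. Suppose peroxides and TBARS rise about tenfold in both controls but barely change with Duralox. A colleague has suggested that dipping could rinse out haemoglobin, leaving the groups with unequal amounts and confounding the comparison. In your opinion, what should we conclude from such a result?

Haemoglobin is a major driver of lipid oxidation in cod, so I take the suggestion seriously enough to ask how much could be lost, and from which groups. The fish were bled and the heads already soaked, so much of the easily removed blood has gone. A 20-second dip of whole pieces should remove some surface residue but little from inside tissue and bone.

More decisively, the saline control gets the same rinse, yet oxidises about as much as the undipped material. Whatever washes out, enough remains to drive oxidation. To explain the result, adding 2% Duralox would have to strip out most of the remaining haemoglobin in those same 20 seconds, and I see no plausible way for it to do so from intact pieces.

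I also wonder whether carried-over antioxidant could suppress the assay readings. It would have to conceal nearly all of a tenfold rise in two chemically different assays, after only a thin film of dip had been diluted through the mince. That seems much less likely than real inhibition.

I would conclude that the Duralox dip strongly inhibits lipid oxidation in these blended by-products over seven days on ice, and that the saline control adequately answers the rinsing objection. Measuring haem in the minces could document any small difference, but the conclusion doesn't depend on it. The blend may partly act by keeping haemoglobin less reactive, which would be part of its protective effect. Microbial stability and protein recovery yield would need their own measurements.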